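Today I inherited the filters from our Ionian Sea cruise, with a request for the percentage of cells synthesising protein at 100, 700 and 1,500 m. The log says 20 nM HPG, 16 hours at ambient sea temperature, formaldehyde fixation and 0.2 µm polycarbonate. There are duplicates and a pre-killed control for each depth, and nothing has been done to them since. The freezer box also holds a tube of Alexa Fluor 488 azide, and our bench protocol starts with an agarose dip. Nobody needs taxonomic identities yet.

I expect dim cells, so my main risk is mistaking poor detection for a decline with depth. That tube could cost me half the positives, so I will order the more efficient picolyl version. The dip would roughly double my background, and without CARD-FISH I have no need of it.

My wedges, controls included, will go uncoated into 300 µl of fresh copper click mixture with 5 µM picolyl dye, since 10 µM mostly just adds a little brightness. After 30 minutes in darkness at room temperature, they get three washes in 20 ml of ultrapure water and 10 minutes at 37 °C.

I also want the roughly threefold lower background of glass. I will dry the wedges cell-side down onto thin 3% gelatine and peel them away. Recovery figures are thinly supported, so I must count before and after and examine the membranes.

I will fix one nonsaturating exposure near two seconds and score at least 800 DAPI cells per replicate for overlapping HPG signal, keeping killed positives below 2%.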